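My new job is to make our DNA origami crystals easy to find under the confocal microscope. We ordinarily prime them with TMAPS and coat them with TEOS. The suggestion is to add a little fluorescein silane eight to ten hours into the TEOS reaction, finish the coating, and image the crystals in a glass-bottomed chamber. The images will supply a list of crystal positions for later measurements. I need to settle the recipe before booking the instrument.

Most people would keep the TEOS reaction and simply add the dye silane partway through. Is there any reason for me to do otherwise?

Mixing a functional silane with TEOS does cause trouble when the coating has to come apart. On origami crystals, a coating grown from TEOS and the disulfide silane BTDS does not dissolve in glutathione, even at five BTDS per TEOS. For that purpose I would keep TMAPS and use BTDS in place of all the TEOS. Not every lab gets the same outcome from blends, so I would also compare mine with BTDS alone, with and without glutathione, before removing magnesium.

But all I have to deliver is positions. The dye needs only to be visible, and nothing depends on its controlling the network or matching its share of the feed. Adding fluorescein silane at this stage makes crystals fluorescent throughout, which is enough.

My steps will be these:

1. I'll prime the crystals with TMAPS in their usual magnesium-containing buffer.
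2. I'll add our normal amount of TEOS, start shaking and note the time.
3. Between eight and ten hours later, I'll set aside a portion to finish without dye and add fluorescein silane to the rest.
4. I'll wrap the tubes in foil and let the coating run for its normal duration.
5. I'll wash the crystals until free dye no longer gives a troublesome background, then mount them in slightly alkaline buffer, where fluorescein is bright.
6. I'll excite at 488 nm and image the undyed portion at identical settings to establish the background.
7. I'll match fluorescent objects to crystal outlines in transmitted light and record their coordinates.

TEOS stays in the recipe, and I'll book the confocal for the day after the coating finishes.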